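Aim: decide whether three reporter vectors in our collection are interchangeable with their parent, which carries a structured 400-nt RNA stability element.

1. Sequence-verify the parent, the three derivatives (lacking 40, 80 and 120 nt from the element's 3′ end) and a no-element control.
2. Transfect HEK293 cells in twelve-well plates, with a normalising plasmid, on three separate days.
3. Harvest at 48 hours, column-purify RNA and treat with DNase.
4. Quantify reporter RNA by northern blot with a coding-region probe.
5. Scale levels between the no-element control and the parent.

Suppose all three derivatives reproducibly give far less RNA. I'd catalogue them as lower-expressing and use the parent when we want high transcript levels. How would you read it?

My first question is whether the assay could make the shorter transcripts look scarce when they are not. The probe recognises the coding region, which all the constructs share, so the deletions remove none of its target. Losing 40 to 120 nt should barely affect column recovery or transfer of a full reporter mRNA, which remains well above the usual column cutoff of roughly 200 nt. Differences in folding should also matter little on a standard denaturing northern.

Next I wonder about delivery. The normalising plasmid accounts for transfection efficiency, and sequencing guards against unintended changes in the constructs. Residual plasmid is an unlikely source of signal after DNase treatment and size separation. Scaling between the no-element control and the parent would become unstable if those two were nearly equal, but that would be obvious on the blot, and a large drop relative to the parent would still be readable directly.

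The more interesting uncertainty is why the RNA falls. Trimming the 3′ end might disrupt the protective fold, but it could also alter processing, export or spacing to the polyadenylation signal. A single harvest at 48 hours cannot separate production from decay. Because the deletions are nested, all three also lack the same last 40 nt, so they might share one defect. These points would limit a claim about half-life or which sequences confer stability. The proposed catalogue entry claims neither, and a vector that yields far less RNA is not interchangeable with its parent whatever the cause.

I would go ahead as planned, catalogue the three derivatives as lower-expressing, and use the parent when high transcript levels are wanted. The experiment measures the property on which that choice depends. I am quite confident in this reading for transient expression in HEK293 cells, and the risk of a misleading technical artefact seems low.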